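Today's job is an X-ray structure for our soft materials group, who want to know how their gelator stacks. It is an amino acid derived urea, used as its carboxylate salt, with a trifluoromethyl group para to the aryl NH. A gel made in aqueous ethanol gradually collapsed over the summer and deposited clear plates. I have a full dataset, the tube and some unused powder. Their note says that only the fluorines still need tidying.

Before I tidy any fluorines, I must establish that the plates contain them. Weeks in wet ethanol can turn this sort of aryl CF₃ into a carboxylic acid. That has little documentation and no established mechanism, but this gelator closely resembles the kind of salt affected.

I'll delete the terminal atoms, refine everything else and see what returns in the difference map. A flat carbon with two neighbours near 1.21 and 1.31 Å means acid, while two near 1.25 Å suggest carboxylate. CF₃ should return as three peaks near 1.33 Å or a smeared ring.

I'll also take liquid from the tube, rinsed plates and unused powder for accurate mass measurement by negative electrospray, looking for a loss of 23.998 Da.

Going straight to split fluorines could conceal ten surplus electrons and erase a hydrogen bonding group, which would spoil the very stacking analysis they want. If I find carboxyl, I'll refine two unrestrained oxygens, look for O···O contacts of 2.5–2.7 Å and recount the cations. I would also have to explain that the plates are no longer their original gelator.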